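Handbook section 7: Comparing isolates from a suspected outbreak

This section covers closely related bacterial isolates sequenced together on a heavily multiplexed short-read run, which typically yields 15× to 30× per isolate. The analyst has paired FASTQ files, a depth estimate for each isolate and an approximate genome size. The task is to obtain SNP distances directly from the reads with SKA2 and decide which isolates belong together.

A real k-mer is seen less often than the read depth suggests. With read length L, its average coverage is at most depth × (L−k+1)/L, so 20× becomes 16× for 150 bp reads at k=31. Strict quality filtering then removes every k-mer containing a base below Q20. The default minimum count of 5 therefore cuts into real sequence, and near 20× it can silently cost an alignment most of its SNPs.

1. Run `ska cov` at the intended k, always including the shallowest isolates. It fits w·Poisson(1) + (1−w)·Poisson(c), where w is the error fraction and c is true k-mer coverage. This shows how much usable coverage you have.
2. Inspect the fit and select a cutoff. The suggested value is the first count where true k-mers outweigh errors, which protects against false calls. The histogram's trough offers more sensitivity for shallow data.
3. Run `ska build` from the reads with that `--min-count`, usually about 3 at 20×. This is the essential step, because k-mers discarded during the build cannot be restored afterwards.
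4. Compare each `ska nk` total with genome size. A deficit indicates likely dropout, while a surplus indicates errors or contamination.
5. Compute distances, review missing sites for each pair, and compare thresholds, because a site lost from either isolate cannot contribute a SNP. Resolve unstable clusters with deeper sequencing, assemblies or mapping.
6. Record depth and threshold so that readers can judge the distances. Allow for about 10% missed SNPs and an occasional false one. No cutoff recovers SNPs lost to repeats or to another variant within (k−1)/2 bases.

Treat earlier shallow results obtained with defaults as probable underestimates. Rerun them instead of applying a multiplier, since the expected losses are based on simulation and real pairs may differ. This procedure is untested for error-prone long reads.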